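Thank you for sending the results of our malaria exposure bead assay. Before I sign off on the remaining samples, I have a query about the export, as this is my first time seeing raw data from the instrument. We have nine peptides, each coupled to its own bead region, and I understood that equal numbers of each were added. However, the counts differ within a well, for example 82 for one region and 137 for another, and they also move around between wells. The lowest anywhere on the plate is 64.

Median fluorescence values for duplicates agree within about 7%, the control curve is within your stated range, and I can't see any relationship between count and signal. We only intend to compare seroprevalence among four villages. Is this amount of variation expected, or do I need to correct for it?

Yes, this variation is expected, and you don't need to correct for it. Equal numbers of beads go in only approximately, and the instrument reads a random portion of those left after washing. Counts of 82 and 137 in one well are quite ordinary.

The count is simply how many beads contributed to the median. Each bead is a separate measurement of antibody binding, so counting more makes the median slightly more precise without raising it.

Your plate passes the checks that matter:

- Your lowest count of 64 exceeds the usual minimum of 35 to 50 per region.
- Agreement within 7% between duplicates is good for this kind of assay.
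- The control curve is in range, and signal doesn't track count.

You can sign off on the remaining samples. Use the median fluorescence values with the same background handling and peptide-specific cutoffs throughout, and repeat any result that falls below the agreed minimum count. If the plates haven't been laid out yet, spread all four villages across each one, so that plate differences can't masquerade as differences in seroprevalence.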